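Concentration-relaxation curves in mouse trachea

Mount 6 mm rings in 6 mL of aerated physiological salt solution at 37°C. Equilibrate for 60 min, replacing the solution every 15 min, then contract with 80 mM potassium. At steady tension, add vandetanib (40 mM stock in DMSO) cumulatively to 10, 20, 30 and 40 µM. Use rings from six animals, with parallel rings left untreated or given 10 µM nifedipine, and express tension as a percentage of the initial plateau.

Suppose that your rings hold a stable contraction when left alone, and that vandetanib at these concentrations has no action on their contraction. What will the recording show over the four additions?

I'll start with what a cumulative relaxation curve relies on. The method grew up around preparations such as arterial rings and guinea pig trachea, which hold their tone throughout dosing and tolerate small amounts of solvent. Mouse trachea has less muscle and little intrinsic tone, but here 80 mM potassium supplies the tone by depolarising the muscle and sustaining calcium entry. A fading plateau could masquerade as relaxation, but these rings hold steady when left alone, so that requirement is met.

That leaves me wondering about the solvent, since the untreated rings receive none and DMSO can relax smooth muscle. Each 10 µM step in a 6 mL bath needs 60 nmol of drug, which is 1.5 µL of the 40 mM stock. The four additions total 6 µL, giving 0.025, 0.05, 0.075 and finally 0.1% DMSO, or about 14 mM. Substantial relaxation generally takes something around a percent or more, roughly ten times the final level here. I see no reason for mouse trachea to close that gap. Its thin wall lets solvent equilibrate quickly but does not raise the concentration reached, and strong depolarisation blunts any relaxation that depends on opening potassium channels. The added volume also dilutes the potassium by only one part in a thousand and cannot appreciably cool the bath.

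I therefore expect an essentially flat recording, with tension staying close to 100% of the initial plateau at 10, 20, 30 and 40 µM, much like the untreated rings. There may be brief pipetting blips or a few percent of drift, but no meaningful staircase of relaxation. Rings given matched DMSO would document this, though I would not expect them to change the reading. The nifedipine rings should relax most of the way to baseline, showing that the preparation can reveal relaxation when it occurs.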